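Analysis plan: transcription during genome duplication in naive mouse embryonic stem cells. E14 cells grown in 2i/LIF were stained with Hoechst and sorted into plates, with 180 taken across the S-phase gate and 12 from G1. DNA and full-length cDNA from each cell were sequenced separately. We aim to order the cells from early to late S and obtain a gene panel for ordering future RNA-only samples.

Each cell will be staged by the fraction of its genome that has replicated. We will count DNA reads in 80 kb bins, correct against the G1 cells and call replication with a two-state hidden Markov model. The score is 100 × replicated bins / analyzed bins, omitting X, abnormal chromosomes and blacklisted regions. Cells scoring 10–90% will be retained.

Seurat's default labels will not determine inclusion. Its human tumor markers can leave both phase scores negative in most S-phase cells of this type, which makes them G1 by default. The sparse S and G2/M calls tend to mark early and late S.

Because progression markers transfer poorly, we will derive our own by fitting log expression against replication score with generalized additive models. Genes must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells. Their diffusion map must track replication, and Plk1 should rise along the trajectory in independent stem cell data. The panel will be used only within S-phase.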